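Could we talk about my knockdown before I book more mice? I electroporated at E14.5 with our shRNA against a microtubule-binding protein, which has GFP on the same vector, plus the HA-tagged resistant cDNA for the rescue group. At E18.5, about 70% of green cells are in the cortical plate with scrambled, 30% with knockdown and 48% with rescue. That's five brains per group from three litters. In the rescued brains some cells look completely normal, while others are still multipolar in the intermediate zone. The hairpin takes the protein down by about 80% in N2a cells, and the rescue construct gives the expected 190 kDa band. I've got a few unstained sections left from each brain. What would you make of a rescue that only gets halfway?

My best bet is uneven co-delivery. GFP reports the hairpin, so some green cells may have little or no rescue protein. Your rescue plasmid is probably larger, and smaller plasmids seem to penetrate farther, reaching earlier-born cells that larger ones miss. That would explain normal cells beside stalled ones.

Before booking mice, check both plasmid lengths, stain your spare sections for HA, using knockdown sections for background, and compare the positions of HA-positive and HA-negative green cells, brain by brain.

If HA-positive cells approach 70% in the plate, the rescue works. Next time, put both on one vector, or match their lengths and check supercoiling by running them uncut on a gel. Raising the rescue's molar ratio may help, but may not remove a size bias. If the brightest HA cells stall, suspect overexpression, lower the dose and include a cDNA-only group. If position is unrelated to HA, test for an off-target effect with a second hairpin or CRISPR. If HA is barely detectable anywhere, check the promoter, since CAG is more dependable here than CMV.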